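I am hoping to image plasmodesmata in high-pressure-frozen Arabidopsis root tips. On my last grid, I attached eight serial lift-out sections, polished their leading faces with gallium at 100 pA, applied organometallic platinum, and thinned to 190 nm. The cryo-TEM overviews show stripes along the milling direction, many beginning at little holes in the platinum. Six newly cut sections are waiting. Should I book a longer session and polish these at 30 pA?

A gentler beam is unlikely to solve this. Your polishing beam entered through unprotected tissue, whose uneven surface probably left grooves down the face. Platinum deposited over grooves has holes, and milling through those holes produces your stripes.

The change that matters is to cap first. Point the injector squarely at the grid and give the six section tops about 20 seconds of organometallic platinum. Do this even if you coated the root before lift-out, because each cut creates a bare top.

Next, bring the grid normal to the ion beam and run a cleaning cross-section through the capped edge at 30 kV, with the depth set near 4 µm. You can use 1 nA. Look at the face afterward, and if you see grooves, check whether the cap survived before reducing the current. Once it is smooth, coat it for about 60 seconds at your milling angle and thin as before.

Support for this is qualitative, and not every group sees a benefit. Check on one section that the holes and stripes recede before committing the other five.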